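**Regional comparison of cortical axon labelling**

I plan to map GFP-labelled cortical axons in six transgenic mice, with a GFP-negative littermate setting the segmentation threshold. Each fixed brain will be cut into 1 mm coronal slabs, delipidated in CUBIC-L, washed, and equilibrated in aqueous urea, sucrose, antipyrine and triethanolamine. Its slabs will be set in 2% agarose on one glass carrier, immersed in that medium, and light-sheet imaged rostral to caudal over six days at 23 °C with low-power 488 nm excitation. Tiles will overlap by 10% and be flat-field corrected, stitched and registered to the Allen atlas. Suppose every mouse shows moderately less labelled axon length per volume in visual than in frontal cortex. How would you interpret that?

Agreement across six mice points to something systematic, so we need to ask what separates visual from frontal cortex besides biology. Uneven illumination is a weak candidate, because flat-field correction and overlap apply to both regions. Slabs of equal thickness have similar light paths, and atlas registration should absorb much of the swelling. Photobleaching should also be small, since power is low and each slab is illuminated mainly during its own acquisition.

However, every slab waits in the medium whether or not we illuminate it. We always image frontal cortex early and visual cortex days later, after longer exposure to an alkaline mixture of urea and antipyrine at 23 °C. GFP tolerates such media reasonably well, but we cannot assume constant brightness for six days. Evaporation could also shift the refractive index and blur fine fibres. Thin axons lie close to the detection threshold, so modest dimming can break them into fragments or erase them, which we would record as less length.

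Our controls would miss this. The negative littermate defines background but has no GFP to lose, flat-field correction addresses variation within a tile, and registration works well without faint axons. Because the order never changes, every mouse would reproduce the same bias. A true regional difference, including one in transgene expression, remains plausible, but it predicts the same result.

We should therefore read this as less detectable labelling in visual cortex, with a substantial risk that time in the medium contributed. I am sure that region and time are confounded, but unsure how large the effect is. We should image half the brains caudal to rostral, and re-image an early field on day six with identical settings. If the deficit survives reversal and that field retains its measured length, a biological reading becomes convincing.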